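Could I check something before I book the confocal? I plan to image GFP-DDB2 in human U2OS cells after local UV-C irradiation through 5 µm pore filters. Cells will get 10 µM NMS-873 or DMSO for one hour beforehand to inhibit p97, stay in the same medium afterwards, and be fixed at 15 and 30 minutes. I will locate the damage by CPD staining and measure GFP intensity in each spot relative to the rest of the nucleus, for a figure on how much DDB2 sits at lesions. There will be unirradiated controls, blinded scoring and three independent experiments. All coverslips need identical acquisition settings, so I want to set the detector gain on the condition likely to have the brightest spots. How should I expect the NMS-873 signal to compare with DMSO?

DDB2 binds UV lesions very quickly, so by 15 and 30 minutes the brightness of a spot depends heavily on how fast it leaves. Its associated CUL4 ligase ubiquitylates it, and p97 then helps pull it off chromatin as the lesion is handed to XPC. Binding does not require that extraction step. With p97 inhibited, DDB2 should therefore keep arriving while its removal slows, and I would expect the gap from DMSO to widen by 30 minutes.

Could anything reverse that? NMS-873 can also impair mitochondrial ATP production, but U2OS cells in ordinary glucose medium should compensate reasonably well over ninety minutes, and lesion binding itself needs no ATP. The inhibitor might protect DDB2 from degradation and raise the signal elsewhere in the nucleus, which could soften your ratio. That would not make the spots dimmer in absolute terms, though, and absolute brightness is what saturates a detector. Recovery from the drug is not a concern because it stays in the medium, and finding spots by CPD staining means you will not overlook those with little GFP.

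The CPD stain does bring one practical risk. The antibody needs denatured DNA, and the usual acid or alkali treatment can destroy much of the GFP fluorescence. A gain chosen on live or merely fixed cells could then be quite wrong for your real samples.

I am fairly confident that NMS-873 will give brighter, more persistent spots, though less sure of the size of the difference or which time point will peak. Book the confocal and set the gain on the brightest NMS-873 coverslip, probably the 30 minute one, leaving some room below saturation. Use a coverslip that has been through the full CPD protocol, and if the GFP has not survived, detect it with an antibody throughout.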